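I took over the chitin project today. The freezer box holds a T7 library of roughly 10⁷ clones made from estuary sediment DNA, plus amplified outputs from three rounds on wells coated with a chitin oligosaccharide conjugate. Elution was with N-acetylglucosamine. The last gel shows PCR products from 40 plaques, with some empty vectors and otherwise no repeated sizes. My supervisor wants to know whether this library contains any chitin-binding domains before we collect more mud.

What catches my eye is that only three rounds separate ten million clones from a sample of 40. Net gain on a glycan surface can be just 15-fold per round, despite several displayed copies per particle. That would put a single binder near 10⁻⁷ × 15³, or one in 3,000. Using 1−(1−f)⁴⁰, I get about a 1% chance of picking it even once. This gel cannot answer the question.

How far must I go? Rounds equal log(target odds / starting odds) / log(gain), with odds of f/(1−f) at fraction f. For a 10% target and gains of 10 to 15, that is five or six. I'll resume from the third output and allow eight in total, saving each pool and swapping BSA and milk every two rounds.

The gain is a thinly supported guess, so I'll also track a known binder diluted into empty phage at 10⁻³, 10⁻⁵ and 10⁻⁷.

Repeated bands get sequenced, and their proteins get a multivalent binding assay. Outcompeted binders could still escape me, but the mud can wait.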